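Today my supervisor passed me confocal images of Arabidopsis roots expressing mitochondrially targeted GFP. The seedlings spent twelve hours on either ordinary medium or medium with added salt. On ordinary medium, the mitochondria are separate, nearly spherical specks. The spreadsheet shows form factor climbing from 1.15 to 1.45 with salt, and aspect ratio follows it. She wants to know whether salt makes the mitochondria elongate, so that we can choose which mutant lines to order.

Before ordering seed, I should find out which way size changed. The score, perimeter²/(4π × area), measures departure from a circle. Specks that begin close to 1 gain points by lengthening, but also by budding or by splitting into pieces too close to resolve. Aspect ratio responds to all of these, so its agreement settles nothing. I could end up choosing mutants for the opposite process.

I will grow several independent batches, fix roots after the same twelve hours, and section the same root zone for transmission electron microscopy. For roughly 100–150 mitochondria per treatment, I will take the greatest distance across each profile, the maximum Feret diameter. Cutting angles vary, so I need histograms as well as batch averages. Meanwhile, I can sort the top-scoring GFP objects into tubules, buds, dumbbells and clumps.

I will call it elongation if profiles lengthen and the tubules look continuous. If profiles shrink, the result is consistent with fragmentation. The biological evidence for that reversed reading is limited and comes from macrophages, so our own sections must decide it for roots.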